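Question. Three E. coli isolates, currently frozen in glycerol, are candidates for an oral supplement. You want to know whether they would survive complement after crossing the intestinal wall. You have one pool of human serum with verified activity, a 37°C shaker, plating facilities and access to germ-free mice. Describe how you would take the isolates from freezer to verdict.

Model answer. Variation between serum donors is the obvious concern, but a single verified pool removes it from the comparison. What remains open is how the organisms will live before testing. Cells bring their recent physiology with them, so the same challenge can produce different outcomes. In yeast, for example, the ADH2 gene switch is strong in cells grown on ethanol but weak in minimal-medium cells that reach ethanol by exhausting glucose, possibly because protein synthesis is then limited.

Here the history that matters is intestinal, and a convenient broth may misrepresent it. The direction has to be known: LB can understate survival, passing an unsafe isolate. E. coli killed after LB can multiply in serum after M9 glucose, for unknown reasons, and limited mouse evidence puts fecal cells closer to the latter.

I would therefore grow each isolate in both LB and M9 with 0.4% glucose, to matched growth phase. I would mix washed cells with nine volumes of normal or heat-inactivated serum, count at zero, one and three hours, and judge on the highest survival. For confirmation, I would colonize mice with single isolates for five days and test washed fecal bacteria without culturing them.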